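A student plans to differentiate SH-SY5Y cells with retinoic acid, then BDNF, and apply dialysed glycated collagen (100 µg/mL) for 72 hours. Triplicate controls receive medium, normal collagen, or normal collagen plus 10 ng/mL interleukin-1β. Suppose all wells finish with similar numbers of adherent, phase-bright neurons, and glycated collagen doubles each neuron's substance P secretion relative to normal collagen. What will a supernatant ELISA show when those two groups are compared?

Measuring substance P in culture medium is an approach built around primary sensory neurons. It relies on comparable numbers of intact cells, enough peptide to measure, and similar recovery from each medium.

Toxicity could break the first condition, since losing half the neurons would cancel a doubling, while lysis could release stored peptide. But your wells finish with similar numbers of adherent, phase-bright neurons, which makes death on that scale implausible.

SH-SY5Y cells generally make less substance P than sensory neurons, so readings need to fall within the standard curve, although differentiation and 72 hours of exposure favour detection. Peptidases will remove some peptide, but similar fractional losses preserve the ratio. As for recovery, glycated collagen would have to sequester about half the peptide, relative to normal collagen, to erase the difference. There is little reason to expect that at 100 µg/mL, and dialysis removes the free glycating agent that might otherwise modify peptide or antibody.

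The ELISA should therefore show roughly twice as much substance P with glycated collagen as with normal collagen, reflecting greater secretion per neuron.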